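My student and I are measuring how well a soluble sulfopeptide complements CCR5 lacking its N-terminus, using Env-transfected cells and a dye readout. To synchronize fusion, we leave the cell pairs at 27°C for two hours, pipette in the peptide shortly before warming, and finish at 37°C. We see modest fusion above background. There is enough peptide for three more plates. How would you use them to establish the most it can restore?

Move the peptide to the very beginning. Its binding is fast, but it appears to enable an hours-long engagement of the shortened receptor, so your present preincubation leaves that process unstarted. Dropping the preincubation can also lose signal, probably through Env inactivation at 37°C.

Use the first plate's worth of peptide to find the warmest temperature that still blocks fusion with peptide present. It should be near 27°C. Test intact CCR5 separately and hold it at its own limit, near 18°C, which is too cold for good engagement of the mutant.

On the second plate, mix cells with 200 μM peptide, hold for two hours, and warm unwashed to 37°C for two hours. Include late-addition and direct-coculture wells, since this timing has been established for only one Env. Saturating gp41 inhibitor added just before warming should leave essentially no dye mixing.

On the third, vary the hold to locate the plateau.

Score F as fused / (fused + unfused targets touching effectors), and report 100 × [F(mutant with peptide) − F(mutant alone)] / F(intact) as best-case rescue, alongside both receptor densities.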